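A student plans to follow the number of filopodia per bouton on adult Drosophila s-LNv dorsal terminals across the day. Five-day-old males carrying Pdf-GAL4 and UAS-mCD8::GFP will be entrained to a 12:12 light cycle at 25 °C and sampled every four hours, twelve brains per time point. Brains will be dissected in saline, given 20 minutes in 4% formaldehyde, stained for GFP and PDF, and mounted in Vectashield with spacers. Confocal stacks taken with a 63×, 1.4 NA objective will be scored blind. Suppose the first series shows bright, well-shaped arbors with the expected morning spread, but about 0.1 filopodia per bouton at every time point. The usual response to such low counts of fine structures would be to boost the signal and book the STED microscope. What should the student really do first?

A flat 0.1 could mean that filopodia are present but unseen, that they were lost before imaging, or that they are rare. Would more signal or resolution help? A filopodium is typically 100 to 300 nm wide, but a fluorescent process need not be resolved to be detected, provided it extends clear of the bouton. With a membrane marker, antibody amplification, bright arbors and a 1.4 NA objective, I would expect to see most of those a micron or longer. STED might add short or crowded ones, but dimness is not my leading explanation.

Poor entrainment seems unlikely given the morning spread, and sampling every four hours should catch a broad daily peak. Spacers make crushing unlikely. True rarity remains plausible, since filopodia are most prominent in developing terminals and these are adults.

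That leaves the preparation. Saline dissection and 20 minutes of formaldehyde suit peptide staining and overall arbor shape. Here the target is a thin, dynamic, actin-supported membrane tube. Formaldehyde crosslinks slowly and stabilises membranes poorly, so such processes can retract or fragment during dissection, fixation or permeabilisation while boutons and branches look excellent. The handsome arbors therefore cannot reassure me, and uniform loss could flatten a real rhythm. This is only a risk, but no microscope could recover structures that are already gone.

The flies carry mCD8::GFP, so the test is cheap. I would have the student first image native GFP in a few rapidly dissected, unfixed brains, at one morning and one evening time, then fix and stain those same brains and recount the same terminals with matched optics. Filopodia seen live and missing afterwards would implicate processing, and the series should move to live imaging or a fixation validated against it. Equally low counts would favour real scarcity, though without excluding losses at dissection. I am unsure which result will appear, but confident that this comparison should precede any STED booking.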